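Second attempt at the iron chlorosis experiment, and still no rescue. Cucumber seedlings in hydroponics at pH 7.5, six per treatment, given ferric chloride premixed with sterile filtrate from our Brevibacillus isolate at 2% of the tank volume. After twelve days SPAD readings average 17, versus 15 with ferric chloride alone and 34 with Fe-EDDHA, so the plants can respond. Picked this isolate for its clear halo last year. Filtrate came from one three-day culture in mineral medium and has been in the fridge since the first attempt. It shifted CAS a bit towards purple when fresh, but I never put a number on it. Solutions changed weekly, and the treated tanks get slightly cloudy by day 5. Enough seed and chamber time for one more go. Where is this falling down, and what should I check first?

Most likely you are adding far too little siderophore. A slight purple shift suggests weak filtrate, and even 50 µM becomes just 1 µM at 2%, against a typical iron dose of 10 to 20 µM. The unchelated iron precipitates at pH 7.5.

Before sowing, measure stored and fresh filtrate by CAS against desferrioxamine, with a medium blank. Supplying 10 µM at your dilution takes at least 500 µM. If you are well short, grow small low-iron cultures on glucose, succinate and sucrose separately, since the carbon source can change output severalfold and the best one depends on the strain. Sample daily to find peak production, then concentrate a larger batch from the best medium on XAD resin, elute with methanol, dry it and freeze aliquots. Premix with iron at a twofold ligand excess before adjusting the pH.

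Degradation comes next, as the cloudiness suggests microbes growing on leftover medium and possibly the siderophore. Resin cleanup and solution changes every two or three days should help. In a plant-free tank, measure iron passing a 0.2 µm filter on days 0, 2 and 5. Low iron from the start means inadequate chelation, while a decline suggests breakdown.

Use your last run only once iron stays dissolved. Keep both controls at matched iron and add ferrioxamine B. If your complex stays soluble but fails while ferrioxamine works, cucumber probably uses it poorly. If you cannot make enough on any of these carbon sources, switch to a stronger producer, chosen by liquid CAS.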